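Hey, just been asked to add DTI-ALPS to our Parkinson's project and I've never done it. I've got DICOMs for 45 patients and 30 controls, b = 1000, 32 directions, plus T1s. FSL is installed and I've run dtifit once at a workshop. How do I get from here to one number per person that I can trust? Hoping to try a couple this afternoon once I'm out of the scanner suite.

Start with two controls, using ROIs defined in template space.

1. Convert with dcm2niix.
2. Run MRtrix dwidenoise if available, then bet and eddy. Include topup if you have reversed phase encoding images; otherwise Synb0-DisCo can use your T1s.
3. Run dtifit with --save_tensor and check that V1 follows the tracts.
4. Register FA to JHU-ICBM-FA-1mm, then transform the tensor with vecreg, which also reorients it.
5. Place 5 mm diameter spheres in both hemispheres' projection (blue) and association (green) fibres beside the lateral ventricle body. Inspect every overlay.
6. Left-right crossing fibres inflate ALPS even in pure blue or green voxels, so shift spheres off voxels where dtifit's L2/L3 exceeds about 1.8. This empirical cutoff can remove real signal, so report both placements.
7. Extract Dxx, Dyy and Dzz (volumes 0, 3 and 5) with fslmeants.
8. Divide mean(Dxx projection, Dxx association) by mean(Dyy projection, Dzz association), then average the sides.

Expect roughly 1.2 to 1.8. Check placement blind to diagnosis, and adjust for age, sex and head motion.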